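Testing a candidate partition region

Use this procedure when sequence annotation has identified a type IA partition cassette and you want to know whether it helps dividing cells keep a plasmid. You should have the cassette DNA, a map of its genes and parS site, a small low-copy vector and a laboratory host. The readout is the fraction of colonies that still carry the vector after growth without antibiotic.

1. Verify rapid loss of the empty vector, since a stable vector leaves no room for improvement. An overly stable mini-RK2 can be destabilized by weakening its trfA promoter and supplying the repressors KorA and KorB without IncC.

2. Bracket the cassette with two symmetric, high-affinity lac operators. The order is operator, cloning site, full operon including promoter and accessory genes, parS, cloning site, operator. Direct cloning risks a false negative because ParB spreads from parS and can silence nearby genes. It passes terminators and may cross kilobases of spacer.

3. Place the origin, replication genes, resistance marker and reporter beyond the operators, since anything between them remains exposed.

4. **Include lacIq on the plasmid itself.** The roadblock is bound LacI, and chromosomal production cannot be relied on. This step can decide whether most cells or only a small minority retain a plasmid with a functional cassette.

5. Exclude lac inducers, because they pull LacI off the DNA. For a cassette that requires IPTG, try 0.02–0.2 mM and use the lowest effective dose.

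6. Grow three independent cultures per construct without selection, and spread samples on nonselective agar at 0, 20 and 40 generations. Calculate retention as plasmid-bearing colonies divided by total colonies. A xylE or lacZ reporter saves time, but validate it by replica plating so that a silent reporter is not counted as loss.

7. Run the empty vector and the cassette vector both with and without lacIq, and determine copy number by qPCR. These controls help separate partition from effects on replication. Stabilization that requires lacIq points to masking by ParB spreading.

8. Repeat the controls in every new host, because baseline loss and stabilization differ among species. Support for the roadblock is limited to E. coli and rests on retention, without direct measurement of spreading or a comparison with spacers.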